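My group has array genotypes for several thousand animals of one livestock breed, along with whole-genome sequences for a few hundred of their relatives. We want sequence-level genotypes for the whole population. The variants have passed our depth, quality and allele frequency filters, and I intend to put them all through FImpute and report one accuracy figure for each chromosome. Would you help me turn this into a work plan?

Those figures could make every chromosome look reliable while hiding megabases of bad genotypes, and some chromosomes might not finish. Where sequence variants are unusually crowded and array markers scarce, the array cannot distinguish haplotypes. One such stretch can abort FImpute.

1. Before preparing inputs, count both kinds of site in non-overlapping 1-Mb windows. Flag windows short of markers, especially those with surplus variants. There is no validated cutoff, so judge against each chromosome's median.

2. If a chromosome aborts, delete its most extreme flagged block from the reference, targets and map, renumber the marker indices and retry before blaming memory. For sheep on OAR 3.1 with FImpute 2.2, remove 70–74 Mb of chromosome 10 at the outset, although evidence for that failure is limited.

3. Retain the other flagged windows, since odd density does not guarantee failure.

4. Run five-fold cross-validation, withholding sequenced animals of your breed and masking them to the array. Plot the mean correlation of true and imputed genotypes by window.

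5. Distrust associations in windows below about 0.7, and list deleted intervals as untested.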